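Can a connection be created by describing a system with too few parts? Brain imagers summarize resting activity as a chosen number of networks. With few networks, extra links appear between them, probably because unrelated signals have been bundled together. What a model has no room for tends to turn up in the quantities that it does report.

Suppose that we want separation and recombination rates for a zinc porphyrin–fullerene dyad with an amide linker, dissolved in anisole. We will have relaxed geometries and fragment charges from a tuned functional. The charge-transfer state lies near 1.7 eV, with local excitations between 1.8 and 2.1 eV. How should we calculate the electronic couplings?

We too must choose a number of parts. States correspond to networks, and couplings to links. If fragment charge difference is applied to just two states, mixing with their neighbours probably enters the off-diagonal charge difference and is amplified by the gap. The dyad could then seem to lose its charge too quickly.

In buckybowl complexes, a large gap to the ground state gives no safety: recombination couplings can be 30 to 100 times too large, even for fairly pure states, while separation couplings stay within about threefold. Results elsewhere are mixed, so for this dyad it is a suspicion to test.

Diagonalize a charge-difference matrix spanning the ground state and all low-lying porphyrin, fullerene and charge-transfer states. Transform the Hamiltonian, rediagonalize within the neutral and charge-transfer blocks, and enlarge the set until the couplings between blocks settle. Compare with two-state values, and use the converged ones wherever they differ.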